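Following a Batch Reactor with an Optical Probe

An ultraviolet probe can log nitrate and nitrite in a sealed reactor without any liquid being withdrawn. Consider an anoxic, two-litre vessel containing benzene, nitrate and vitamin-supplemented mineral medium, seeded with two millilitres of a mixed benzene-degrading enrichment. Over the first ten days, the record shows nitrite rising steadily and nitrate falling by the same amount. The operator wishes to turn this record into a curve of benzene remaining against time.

The probe records nitrate reduction, whichever donor drives it. After a thousandfold dilution, community members that do not degrade benzene can become active well before those that do. A steady early rise therefore suggests little or no benzene consumption, and dividing it by the theoretical 15 nitrite per benzene draws a decline that may never have happened. Degradation tends to coincide with a later slowing of nitrite accumulation, which is easily mistaken for substrate exhaustion.

The benzene curve must come from gas chromatography, with the probe guiding when to sample. Measure benzene from the outset, plot nitrite formed against nitrate consumed, and sample more often when the slope falls below one. Confirm that benzene loss begins there. No fixed nitrite concentration marks this transition, so it must be located for each culture and medium.

Run replicate bottles from the same inoculum alongside the reactor, including benzene-free and vitamin-free sets, and add uninoculated bottles to measure physical losses. Vitamins are implicated as early donors only by timing, and these controls test that explanation.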